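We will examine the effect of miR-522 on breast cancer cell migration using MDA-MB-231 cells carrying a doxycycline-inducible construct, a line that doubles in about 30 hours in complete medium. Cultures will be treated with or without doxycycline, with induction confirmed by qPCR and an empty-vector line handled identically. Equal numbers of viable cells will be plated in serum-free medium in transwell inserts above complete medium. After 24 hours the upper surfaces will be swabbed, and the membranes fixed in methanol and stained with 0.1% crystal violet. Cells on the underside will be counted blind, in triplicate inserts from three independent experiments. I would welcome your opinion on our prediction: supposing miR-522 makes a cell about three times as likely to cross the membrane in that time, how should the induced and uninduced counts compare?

Let's write the underside count as cells plated, times the chance of crossing, times any change in number during the assay. We plate equal numbers of viable cells, so growth differences during induction are reset, and the second term gives us a factor of three.

Could miR-522 change division enough to spoil that? With a 30-hour doubling time, cells in complete medium multiply about 1.7-fold in 24 hours. Ours start without serum and need time to attach and cross, so they should multiply less, even as some serum diffuses upwards. If induction stopped division entirely while controls grew at full speed, we would still see about 3 divided by 1.7, or 1.7-fold more cells. A more plausible change, say to a doubling time of 24 or 40 hours, moves the ratio by only about 15% at most. For growth alone to mimic a threefold effect, cells would have to double roughly every ten hours, which is unrealistic for this line.

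Doxycycline could also affect movement on its own, but at usual inducing doses that should be small beside a threefold change, and our empty-vector line measures it directly.

So we should expect about three times as many cells on the underside in induced cultures, for example roughly 300 per field against 100, with the empty-vector ratio close to one. A modest growth effect might put the ratio at roughly 2.5 to 3.5, but the prediction stands, and the difference would mainly reflect migration.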